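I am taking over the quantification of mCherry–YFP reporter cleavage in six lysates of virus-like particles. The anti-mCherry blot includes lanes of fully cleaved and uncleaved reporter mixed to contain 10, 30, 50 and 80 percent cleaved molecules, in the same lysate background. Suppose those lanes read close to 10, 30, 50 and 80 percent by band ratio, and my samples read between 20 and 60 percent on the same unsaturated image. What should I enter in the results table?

My concern with this sort of blot would normally be an underestimate. In particle lysates, mCherry–YFP reporters give several-fold less apparent cleavage with anti-mCherry than with anti-GFP, and a transfer-free release assay favors the higher reading. With sample lanes alone, I would use the ratios for broad trends and consult the other half and release before judging the extent of cutting.

Here, though, mixtures of known composition went through the same gel, transfer and antibody incubation as my samples, and they return the expected fractions. If free mCherry were substantially under-detected relative to the fusion on this membrane, the half-cleaved mixture would read well below half. It doesn't. The mixtures also cover 10 to 80 percent, so every sample lies within the range checked.

The simple ratio is therefore calibrated for these conditions, and it needs no correction or extra assay. I will divide each product signal by the sum of product and uncleaved signals, enter the six values as they stand, and include the mixture readings beneath the table.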